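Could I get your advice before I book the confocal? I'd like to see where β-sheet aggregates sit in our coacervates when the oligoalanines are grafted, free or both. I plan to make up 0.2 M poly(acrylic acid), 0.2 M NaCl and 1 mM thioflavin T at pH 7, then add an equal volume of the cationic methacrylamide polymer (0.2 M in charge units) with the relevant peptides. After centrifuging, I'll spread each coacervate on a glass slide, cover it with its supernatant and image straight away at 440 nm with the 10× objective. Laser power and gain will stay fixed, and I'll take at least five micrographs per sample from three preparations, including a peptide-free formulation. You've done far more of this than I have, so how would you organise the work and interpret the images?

What catches my eye is thioflavin T in a dense polyanion phase. It's cationic and brightens whenever its rotation is restricted, so the coacervate may glow without any β-sheet. Would that mislead you? It would if you counted all fluorescence as aggregate, but your peptide-free sample measures that background at the same settings, and ordered aggregates should stand out above it. Your final 0.5 mM dye is high enough that I wouldn't treat brightness as proportional to amount, but you can still map location.

So I'd book it. Set the gain on the brightest formulation to avoid saturation, collect roughly 470–550 nm, and keep imaging depth and time after mixing consistent. Interleave the formulations, choose fields in transmitted light, and treat the three preparations as your replicates.

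Read puncta or patches above the peptide-free background as β-sheet-rich regions, and score whether they lie inside the coacervate, at its edge or in the supernatant. An even increase would suggest dispersed assemblies smaller than the 10× objective resolves.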